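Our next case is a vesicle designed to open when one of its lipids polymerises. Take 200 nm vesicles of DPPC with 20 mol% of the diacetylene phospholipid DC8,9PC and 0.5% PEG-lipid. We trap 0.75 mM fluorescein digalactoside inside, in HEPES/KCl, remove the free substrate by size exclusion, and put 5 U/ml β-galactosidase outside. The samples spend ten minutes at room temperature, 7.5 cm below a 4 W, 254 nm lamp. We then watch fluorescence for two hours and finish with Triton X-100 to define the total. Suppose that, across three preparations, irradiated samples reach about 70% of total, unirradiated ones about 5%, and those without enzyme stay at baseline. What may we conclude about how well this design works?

If this experiment misled us, the likeliest blind spot would be that the lamp opened the vesicles by some route other than polymerisation. Neither the dark sample nor the enzyme-free sample would reveal that, since general ultraviolet damage would also give a signal requiring both light and enzyme.

Such damage would have to release most of the cargo, however. A 4 W lamp at that distance delivers roughly a milliwatt per square centimetre, or around half a joule per square centimetre in ten minutes, with little heating. DPPC barely absorbs at 254 nm, and its saturated chains lack the double bonds that make natural lipids prone to peroxidation. It also melts near 41 °C, well above your working temperature. By contrast, the diacetylene polymerises readily at this wavelength when its chains are ordered, as gel-phase packing allows here. General damage is therefore a poor explanation for a rise from 5% to 70%. Irradiated vesicles without DC8,9PC would confirm this, and I would expect them to stay sealed.

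The other possibility is that light alters the reporter. Direct conversion of the substrate to fluorescein is excluded by the flat enzyme-free samples. Some substrate bleaching or enzyme damage could occur, but either would tend to lower or slow the signal, and each sample's own Triton total largely corrects for lost substrate. Neither would create this contrast.

You can conclude that the design works well under these conditions. Irradiation makes about 70% of the trapped substrate available to the enzyme within two hours, against about 5% in the dark, a roughly fourteenfold difference that is most reasonably attributed to diacetylene polymerisation. The time course combines membrane passage with enzymatic hydrolysis, so it is not a pure release rate, but it does demonstrate effective light-triggered opening with little background leakage.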